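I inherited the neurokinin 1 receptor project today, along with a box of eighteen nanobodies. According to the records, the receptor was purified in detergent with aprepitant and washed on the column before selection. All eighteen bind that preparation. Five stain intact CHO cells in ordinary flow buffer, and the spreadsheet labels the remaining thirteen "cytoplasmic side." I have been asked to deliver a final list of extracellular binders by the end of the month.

A clone can bind in detergent and fail on cells because its epitope faces inward, or because it needs a drug in the outer pocket. Lingering aprepitant might have selected the second kind, as might a conformation peculiar to detergent. I can't distinguish these clones from this spreadsheet, so those thirteen labels become "unassigned."

I'll rerun all eighteen with vehicle, aprepitant, substance P, and two unrelated antagonists. Aprepitant matters most, and a close relative won't do.

Cells get 10 µM ligand for half an hour at 4°C, then an equal volume of nanobody for an hour at 250 nM final. I need L/(L + Kd) near 0.99 at the resulting ligand concentration of 5 µM, and I must maintain that through washes, secondary, and the run. I'll gate on the surface tag and ask for fivefold over ligand-matched parental cells.

I shouldn't promise many rescues, as nothing suggests this selection favored the outer face. Anything that needs drug gets titrated with and without it, and anything blank throughout goes onto permeabilized cells.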